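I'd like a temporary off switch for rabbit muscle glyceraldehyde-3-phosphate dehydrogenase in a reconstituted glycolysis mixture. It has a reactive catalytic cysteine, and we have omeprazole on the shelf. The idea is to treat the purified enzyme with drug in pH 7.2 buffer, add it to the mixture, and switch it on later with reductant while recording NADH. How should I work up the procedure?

The switch depends on the drug coming off, and I'm borrowing that expectation from the stomach, where acid-activated omeprazole forms disulfides. My drug won't see acid. On purified Giardia triosephosphate isomerase at neutral pH, DTT halts inactivation by unacidified omeprazole yet restores neither activity nor thiols, probably because the adduct isn't a disulfide. My enzyme may behave differently, so I need to measure this before building anything.

First, I'll follow activity with the drug. If it falls, I'll take aliquots at about 75%, 50% and 20% remaining and give each 5 mM DTT. I'll follow them beside DTT-free and drug-free controls, including drug-free enzyme with DTT, since reductant alone can revive an oxidized preparation. The crucial comparison is with each aliquot's own activity when DTT went in. A climb is reversal. A flat line only means the reaction stopped, however good it looks beside a falling control.

Second, I'll count thiols before and after 15 minutes with 5 mM DTT. I'll spin out precipitate, desalt away drug and DTT, and assay the soluble protein with 1 mM Ellman's reagent in 5% SDS at 412 nm. Each count gets normalized to protein and compared with identically handled drug-free enzyme.

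Third, if activity hasn't returned, I'll reduce with and without denaturant. Thiols regained both ways would suggest that the drug leaves but the enzyme stays damaged. Thiols regained only after unfolding would suggest a buried disulfide. Thiols blocked both ways would support some other linkage, without naming it.

I can also run acid-activated drug beside unacidified drug at the same final pH, to settle whether activation matters for this protein.

If activity and thiols both come back, I'll build the switch. If neither does, I'll regard the enzyme as still modified and choose another blocking reagent.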